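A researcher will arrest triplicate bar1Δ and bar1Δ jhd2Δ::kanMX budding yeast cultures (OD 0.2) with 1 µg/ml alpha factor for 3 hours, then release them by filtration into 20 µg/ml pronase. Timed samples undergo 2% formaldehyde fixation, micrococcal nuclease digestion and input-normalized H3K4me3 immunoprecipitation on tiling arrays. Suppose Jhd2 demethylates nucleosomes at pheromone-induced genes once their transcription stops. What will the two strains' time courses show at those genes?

During arrest, pheromone-induced genes such as FUS1 and FIG1 should accumulate H3K4me3 in both strains. Filtration and pronase remove alpha factor even without Bar1, so their transcription should subside promptly. The mark can then disappear through demethylation, histone replacement or dilution during replication. Deleting JHD2 removes only the first route. Input normalization corrects for DNA copy number but still registers dilution by unmethylated histones, roughly twofold per replication.

A replication delay in the mutant could mimic defective demethylation. However, it would need to be comparable to the lag in mark loss, plausibly tens of minutes, and jhd2Δ cells grow essentially normally. A delay that large is unlikely, and budding or DNA content in the timed samples would reveal one.

The JHD2 strain should therefore lose H3K4me3 faster at these genes, starting after transcription stops and approaching the uninduced level over roughly a cell cycle. The jhd2Δ strain, which may start somewhat higher, should retain the mark longer but still show a decline, particularly through S phase, roughly 20 to 50 minutes after release. Relative to each strain's arrested level, the expected result is slower, less complete loss in the mutant.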